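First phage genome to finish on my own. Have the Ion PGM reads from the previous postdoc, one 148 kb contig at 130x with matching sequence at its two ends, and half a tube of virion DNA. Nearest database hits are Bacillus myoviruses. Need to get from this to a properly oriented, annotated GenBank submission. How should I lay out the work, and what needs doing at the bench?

Find the physical ends first, then correct the sequence, orient it and annotate. The matching contig ends probably just reflect a circular assembly. Many Bacillus myoviruses this size have terminal repeats of several kilobases, which assemblers collapse.

- Trim one copy of the overlap, remap the reads and run PhageTerm. A sharply bounded block of roughly doubled coverage marks the approximate repeat. If there is none, compare the large terminase with those of phages with known packaging.
- Confirm both ends by Sanger sequencing directly from virion DNA, since even a sharp PGM boundary can fall roughly 75 bases short of the true end. Prime outward from about 200 bases inside each boundary and read well past it. Expect the signal to halve rather than stop, because each primer binds both repeat copies. The terminus is the base before the extra, untemplated A at that drop.
- Look for frameshifts against the relatives, since PGM reads miscall homopolymers even at 130x. Check suspects by PCR and Sanger, or buy Illumina reads if there are more than about ten. Some split genes will contain real introns.
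- Start the genome at the left repeat, matching the relatives' orientation, and include both copies, using the Sanger boundaries.
- Annotate with Pharokka, review starts and tRNAs by hand, and submit through BankIt, with the reads going to SRA.

Quantify your DNA now and reserve it for the end reads, which can take a microgram each. Diluted lysate will do for PCR, and if a viable stock survives, grow more before you need it.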